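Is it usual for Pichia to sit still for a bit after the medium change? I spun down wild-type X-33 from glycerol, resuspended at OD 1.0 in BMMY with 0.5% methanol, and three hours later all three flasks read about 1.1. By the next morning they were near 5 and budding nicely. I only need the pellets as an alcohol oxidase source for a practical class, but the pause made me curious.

Yes, that pause is normal. Glycerol represses the methanol utilization genes, so after the switch the cells have to make alcohol oxidase and the downstream enzymes and expand their peroxisomes before they can grow. That usually takes a few hours, after which X-33 doubles roughly every four to six hours. Reaching OD 5 by morning fits nicely, and your cells spent the lag making the enzyme you want.

You can harvest at about 24 hours of induction. If you need more material, add another 0.5% methanol and give them a second day with vigorous shaking. Avoid leaving them starved or moving them into glucose or ethanol, which triggers peroxisome degradation. Spin at about 3,000 g for five minutes, wash in cold 50 mM potassium phosphate at pH 7.5, and freeze single-use pellets at -80°C.

Before the class, break one thawed pellet with glass beads in the same buffer, keeping it cold, and try a few dilutions of the cleared extract with methanol, horseradish peroxidase and ABTS. Pick one that gives steady color development over two to five minutes, and include a blank without methanol. Be generous with the peroxidase, because catalase in the extract competes for the peroxide, and keep azide out of the buffers, since it inhibits both alcohol oxidase and peroxidase.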